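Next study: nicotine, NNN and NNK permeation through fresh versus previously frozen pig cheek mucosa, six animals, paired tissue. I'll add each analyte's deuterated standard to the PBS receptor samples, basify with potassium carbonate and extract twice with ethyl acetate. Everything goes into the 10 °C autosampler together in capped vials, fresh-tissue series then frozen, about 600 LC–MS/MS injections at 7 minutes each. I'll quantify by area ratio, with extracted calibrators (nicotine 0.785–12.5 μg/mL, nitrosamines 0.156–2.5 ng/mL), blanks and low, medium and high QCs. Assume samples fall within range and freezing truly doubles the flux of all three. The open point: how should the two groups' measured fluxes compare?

The previously frozen tissue should show about twice the measured flux of fresh tissue for nicotine, NNN and NNK.

The run lasts about 70 hours, so the frozen series waits longer, and any uncorrected loss would shrink the difference. However, these compounds are reasonably stable for a few days in capped vials at 10 °C. Each deuterated standard is also present from before extraction, so degradation, adsorption or evaporation would affect it almost identically to its analyte, preserving the area ratio. The same ratio corrects for drifting detector sensitivity. Run order should therefore have little effect, and the slopes of cumulative amount per area against time should give paired ratios near two.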